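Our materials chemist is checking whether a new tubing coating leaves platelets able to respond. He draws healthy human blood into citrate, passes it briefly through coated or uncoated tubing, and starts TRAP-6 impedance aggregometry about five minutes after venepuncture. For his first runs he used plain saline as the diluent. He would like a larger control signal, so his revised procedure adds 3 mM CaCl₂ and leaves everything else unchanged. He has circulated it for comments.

Most people would reach for calcium too, since citrate has bound much of the sample's supply. On this schedule, however, it may shrink the control signal. The benefit belongs to rested blood. Five minutes after collection, TRAP aggregation with calcium falls about three tenths short of its rested value, whereas aggregation with saline alone is already fully developed and appears higher.

He should settle the timing first. If the experiment requires immediate readings, he should retain 154 mM NaCl, mixing 300 µL of warm diluent with 300 µL of blood. If he can test at 30–120 minutes after the draw, adding 3 mM CaCl₂ makes sense. Coated and uncoated samples need the same diluent and delay, or a handling difference could pass for a coating effect.

The pattern has only modest support in ordinary donor blood, and contact with tubing could alter it. He should therefore divide control-tubing samples from several donors between both diluents, test at five and 30 minutes, and calculate the mean paired difference with its confidence interval at each time.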